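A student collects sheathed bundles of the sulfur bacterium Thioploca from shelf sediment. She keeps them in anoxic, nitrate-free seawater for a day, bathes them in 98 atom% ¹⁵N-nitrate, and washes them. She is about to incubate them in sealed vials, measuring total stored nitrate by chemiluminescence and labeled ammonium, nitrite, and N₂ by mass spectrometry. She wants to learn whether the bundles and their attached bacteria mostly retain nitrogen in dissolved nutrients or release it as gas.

Question 1. What else must she measure, and how?

She needs the ¹⁵N fraction of the store itself. Washing removes only outside nitrate, and starvation may leave so much inside that tracer makes up half the store or less. Chemiluminescence detects the loss of both isotopes, so labeled products alone cannot balance it.

As incubation starts, she should take at least three washed samples per batch, freeze and thaw them repeatedly, and correct for nitrate in the water clinging to them. One portion of each extract gives total nitrate. In another, she removes existing nitrite, reduces nitrate to nitrite with cadmium, converts that to N₂ with sulfamic acid, and quantifies the label by isotope ratio mass spectrometry. Then f = ¹⁵N-nitrate / total nitrate.

Question 2. How does she build the budget?

For every product, yield = increase in excess ¹⁵N / (f × decrease in total stored nitrate). For gas, the numerator is the increase in excess ²⁹N₂ plus twice that in excess ³⁰N₂. She propagates the uncertainty in f, sums all three yields, and compares ammonium plus nitrite with N₂.

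Suppose, for practice, that the store falls by 200 nmol and the products gain 76 nmol of ¹⁵N. Recovery appears to be 38%. With f = 0.4, it is 76 / 80, or 95%, and nearly the whole gap was unlabeled product.

Question 3. What should she check before interpreting a remainder?

She should rule out uptake of external nitrate or else track f over time. Products should rise as the store shrinks, and corrected recovery should not lie significantly above 100%. If she misses the initial measurement, frozen time-zero bundles will serve. Without those, yields based on 98 atom% are minimum values, and she should show how they vary with plausible f. Attached bacteria can create real additional sinks, but she must demonstrate those by measuring their products.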